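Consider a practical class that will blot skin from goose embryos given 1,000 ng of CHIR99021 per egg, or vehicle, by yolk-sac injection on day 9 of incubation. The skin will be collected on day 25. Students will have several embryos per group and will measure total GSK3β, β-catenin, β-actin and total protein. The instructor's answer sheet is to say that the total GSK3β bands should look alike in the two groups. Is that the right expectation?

A hasty correction to the answer sheet would predict weaker GSK3β bands in the treated lanes, and would send students looking for a difference that is not expected. CHIR99021 does lower this signal in embryonic goose skin from four to twelve days after a single dose. At sixteen days, a dose of 5,000 ng leaves it above control levels. In either of those cases, predicting equal bands would be wrong.

This class, however, samples sixteen days after a 1,000 ng dose given on day 9. Under those conditions total GSK3β is back at control levels. Whether the recovery follows time since dosing or developmental stage is unclear, but the answer does not depend on it, because the injection day and the interval both match the conditions under which recovery is known.

The blot therefore proceeds in the ordinary way.

1. Measure the protein concentration of each lysate, and load equal amounts of the treated and vehicle replicates on the same gel.
2. After transfer, image the total-protein stain to check that loading and transfer are even.
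3. Probe for total GSK3β, β-catenin and β-actin, and use exposures that do not saturate the bands.
4. Check that β-actin tracks the stain. Divide the GSK3β and β-catenin signals separately by the β-actin signal from the same lane.
5. Compare the group values with the spread among vehicle embryos. Expect similar GSK3β in both groups, with β-catenin still tending to be higher after treatment.

If a single lane looks faint, inspect its stain and actin band for a loading or transfer fault, as on any blot. Matching GSK3β bands do not mean that the injection failed, since the evidence for a response comes from β-catenin. The instructor should keep the answer sheet as planned, with equal total GSK3β as the expected result.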